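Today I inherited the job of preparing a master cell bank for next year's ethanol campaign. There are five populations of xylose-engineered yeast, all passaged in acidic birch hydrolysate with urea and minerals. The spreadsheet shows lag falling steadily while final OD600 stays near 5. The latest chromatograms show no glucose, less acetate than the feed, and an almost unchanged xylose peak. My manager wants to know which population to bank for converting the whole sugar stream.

I can't recommend any yet. These cultures stop before xylose, their last substrate, so passaging has probably rewarded only survival and early growth. I'll branch most lines into 10 g/L yeast extract so they can grow dense and reach it, restart each passage at OD600 0.1 or below, and confirm depletion at transfer. Some resulting isolates may keep that ability on urea and minerals, so I'll screen in concentrated production medium and bank by residual xylose and biomass ahead of lag. The remedy is thinly tested, so I'll continue two mineral lines for comparison.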